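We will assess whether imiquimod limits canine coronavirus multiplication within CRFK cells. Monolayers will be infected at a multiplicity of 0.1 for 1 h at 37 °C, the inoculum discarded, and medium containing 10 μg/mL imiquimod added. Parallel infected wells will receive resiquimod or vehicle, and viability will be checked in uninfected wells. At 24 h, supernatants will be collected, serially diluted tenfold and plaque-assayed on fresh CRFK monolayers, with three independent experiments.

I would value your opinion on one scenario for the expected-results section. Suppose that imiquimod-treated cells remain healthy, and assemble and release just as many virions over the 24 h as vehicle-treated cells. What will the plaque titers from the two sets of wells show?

A plaque assay measures infectious virus, so equal virion output gives equal titers provided that the drug neither damages released particles nor interferes with the assay cells.

Direct inactivation deserves consideration because released virions spend hours in 10 μg/mL imiquimod, about 42 μM, and later dilution would not reverse any damage. A convincing false inhibition would require the loss of most infectivity, or 90% for a one-log drop. Imiquimod is a small, chemically unreactive weak base, mostly uncharged at medium pH, with no detergent-like structure. Envelope disruption at this concentration is therefore unlikely, particularly when cell membranes tolerate the same exposure. Ordinary thermal decay affects both sets of wells alike.

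Carryover onto the assay monolayers is the other possibility. A productive infection should require dilutions of roughly a thousandfold or more for countable plaques, leaving about 42 nM or less before the overlay is added. That is far below the micromolar concentrations at which imiquimod generally acts on cells.

The imiquimod and vehicle wells should therefore give essentially the same plaque titers, within normal assay variation, correctly indicating no inhibition of multiplication. If a reduction is seen in the actual experiment, incubating cell-free virus with the drug would be a simple way to confirm that it arose within cells.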